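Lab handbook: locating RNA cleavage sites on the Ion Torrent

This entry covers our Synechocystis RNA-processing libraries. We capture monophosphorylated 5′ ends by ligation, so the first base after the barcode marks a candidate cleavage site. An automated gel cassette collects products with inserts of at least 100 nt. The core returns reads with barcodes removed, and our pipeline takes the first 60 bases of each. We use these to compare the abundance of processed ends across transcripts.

1. Locate and clip our 3′ adapter in every read. Even with the cassette's cutoff, something like half may reach adapter, which can make whole-read alignment fail.
2. Map clipped and unclipped reads together, preserving the first base because it marks the site.
3. Remove one 3′ base at a time from unmapped reads until they match exactly. Stop around 14–16 nt, since shorter matches are increasingly accidental.
4. Report sites separately for each insert length, because short and long products can come from different transcripts. Label rescued prefixes without following adapter as length unknown, since errors also end matches.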